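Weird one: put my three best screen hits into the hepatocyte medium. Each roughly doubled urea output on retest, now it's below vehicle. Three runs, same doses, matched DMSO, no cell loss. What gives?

Assuming all three went in together, my bet is that the combination is the problem. Doses that work alone can overshoot or antagonize when stacked. I'd consider these causes, in order:

1. They push a shared pathway past its optimum, or one counteracts another. Drop one compound or lower all three doses.
2. Together they cause metabolic stress without killing cells. Urea synthesis needs plenty of ATP, and competition for drug clearance can raise exposure. Reduce the dose or treatment time.
3. The mixture interferes with the assay. Spike a urea standard into cell-free medium containing all three, and if recovery is low, wash the compounds out before collection.

Run vehicle, each single, all three pairs and the triple on one plate, adding the triple at one-third and one-tenth doses. Use the same cells and medium, and measure ATP and albumin alongside urea.

A bad pair identifies the clash. Recovery on dilution with normal ATP suggests overshoot, while low ATP and albumin suggest stress. If the singles now fail too, check the stocks and any difference from the screening medium, then repeat with 1 to 2 mM ammonium chloride and 2 mM ornithine so substrate isn't limiting.

If no mixture beats the best single, use that alone and keep your twofold gain.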